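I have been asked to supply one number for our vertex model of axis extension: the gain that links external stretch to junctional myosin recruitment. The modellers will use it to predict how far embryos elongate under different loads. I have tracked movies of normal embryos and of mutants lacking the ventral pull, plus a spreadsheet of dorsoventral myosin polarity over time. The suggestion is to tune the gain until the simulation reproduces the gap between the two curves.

Before fitting that gap, I need to know what is in it. The pull turns junctions dorsoventrally, including those already rich in myosin, so the spreadsheet curves could separate even with a true gain of zero. I would then be building rotation into the model as biochemistry, and every load prediction would inherit the error.

I'll return to the junction measurements and align the movies on extension onset. Per cell, I'll fit I(θ) = m + a·cos2θ + b·sin2θ, with θ relative to anteroposterior, and take A = √(a² + b²). I must average A itself, since averaging a and b brings alignment back in.

The gain should be fitted to the difference in A and dA/dt, once I've checked the noise floor by shuffling within cells. The angle |½·atan2(−b, −a)| becomes a separate target for the model's mechanics.

I can't assume zero either, as other groups' findings are inconsistent. I'll check whether stretched junctions gain density unusually fast, resample whole embryos, and hand over an interval for the gain, even if it spans zero.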